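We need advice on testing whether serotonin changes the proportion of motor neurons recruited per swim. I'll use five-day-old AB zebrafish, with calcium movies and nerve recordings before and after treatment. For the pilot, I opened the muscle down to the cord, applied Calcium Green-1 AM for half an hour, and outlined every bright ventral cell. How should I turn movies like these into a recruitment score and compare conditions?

Your score needs a denominator made of motor neurons, so change the loading first. An opened cord may admit dye to interneurons, some of which are also ventral and active in swims. Meanwhile, motor neurons with severed axons may drop out, because those axons are the likely entry route. Nobody has measured how large these biases are.

In fresh, anesthetized larvae, take just the midbody skin from each side. Leave 40 µM dye on the uncut muscle for a whole hour under a light-tight cover, then wash. Most motor neurons there should load, sensory cells should stay faint, and only around one labeled cell in twenty should be something else. Support for this is slim and relies on Rhod-2 AM, so confirm it with that dye in GFP-marked motor neurons.

After background subtraction, compute (F − F0)/F0, taking F0 from about ten resting frames. Count cells exceeding 10%, provided that clears your noise, and divide by all labeled cells. Average per larva, then compare before-and-after changes between serotonin and vehicle groups.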